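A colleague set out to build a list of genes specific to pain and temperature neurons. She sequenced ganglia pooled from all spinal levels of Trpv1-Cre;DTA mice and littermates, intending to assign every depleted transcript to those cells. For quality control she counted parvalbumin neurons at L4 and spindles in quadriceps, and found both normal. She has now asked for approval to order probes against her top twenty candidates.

The order should wait, because the list could include proprioceptor genes. Trpv1-Cre recombines before birth in some proprioceptors that innervate back muscles and contact the median motor column. Her RNA includes thoracic ganglia, where back-type cells make up over half of proprioceptors at middle levels. Her controls cover a leg muscle and a ganglion where they make up about a tenth. Both could pass despite substantial loss.

She should compare genotypes for parvalbumin/Runx3 neurons per ganglion at T6-T9, reported apart from L4. She should then use VGLUT1 and neurofilament to obtain absolute counts of innervated spindles and tendon organs in matched erector spinae regions. In cord stained for VGLUT1 and ChAT, she should score boutons on median and lateral column motor neurons separately.

If the deficits follow the back pathway, depletion alone cannot identify a pain or temperature gene. Candidates would then need checking against parvalbumin and Runx3 in control thoracic sections. The size of any contamination cannot be predicted from the driver alone.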